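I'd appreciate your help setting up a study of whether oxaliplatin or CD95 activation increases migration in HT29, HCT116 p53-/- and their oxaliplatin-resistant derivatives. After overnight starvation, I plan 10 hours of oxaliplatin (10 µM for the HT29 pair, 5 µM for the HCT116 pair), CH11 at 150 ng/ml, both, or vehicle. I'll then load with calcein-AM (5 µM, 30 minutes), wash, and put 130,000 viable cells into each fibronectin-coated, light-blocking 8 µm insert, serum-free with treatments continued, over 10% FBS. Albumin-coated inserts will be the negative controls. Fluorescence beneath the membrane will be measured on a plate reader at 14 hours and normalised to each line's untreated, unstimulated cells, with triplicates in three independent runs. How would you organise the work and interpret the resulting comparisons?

Your signal is the dye carried through the membrane, so I'd start with what could change it besides movement. With doubling times of roughly 20 to 30 hours, numbers could rise 1.4 to 1.6 times in 14 hours, and less after starvation. However, division only shares the preloaded calcein between daughters, so growth adds no fluorescence.

Calcein also leaks or is exported over hours, possibly faster in resistant cells. Even a twofold difference in retention between lines cancels when you normalise each to its own control. Only a treatment-dependent difference remains.

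The likeliest source of that is death, since exposure totals 24 hours. Oxaliplatin at these doses generally kills over two to three days, but CH11 can act sooner, especially in combination. Losing 20% of cells after seeding would turn a true 1.5-fold increase into roughly 1.2-fold. That would tend to understate stimulation, so it matters most when a parental line appears unresponsive.

I'd go ahead, running each parental and resistant pair together with all four treatments, counting viable cells after pretreatment and keeping loading times equal. Take a time-zero reading, and keep some of each labelled suspension in ordinary wells to check cell-retained fluorescence and viability at 14 hours. Subtract background, confirm that fibronectin exceeds albumin, and calculate fold changes within each run. Values above one support increased migration, and comparing the combination with each agent shows whether they add. Interpret decreases alongside viability. Between lines, these ratios compare responsiveness to treatment, since normalisation removes differences in basal motility.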